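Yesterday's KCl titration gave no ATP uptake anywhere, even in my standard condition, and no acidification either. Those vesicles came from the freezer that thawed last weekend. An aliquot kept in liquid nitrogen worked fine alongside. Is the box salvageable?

Probably not for uptake or acidification work. The liquid nitrogen aliquot worked alongside, which clears your reagents and assay and points to the thaw. The vesicles have most likely become leaky or lost V-ATPase activity, and either would remove the driving force for ATP uptake. Refreezing or resealing is unlikely to give you material you could trust.

If the box is precious, give it one afternoon. Test an aliquot from each preparation, including one from the centre where tubes may have stayed frozen, against the liquid nitrogen stock at equal protein. Look for MgATP-dependent quenching of ACMA or acridine orange that reverses with about 10 mM ammonium chloride. Confirm uptake in anything that acidifies normally, and stop there if the traces are flat.

Failed tubes may still serve for Western blots or practice runs, provided a gel shows little degradation. Label them as thawed and store them apart from the good stock.

Yesterday's titration tells you nothing about KCl dependence, so repeat it with the liquid nitrogen material if you have enough, saving a couple of aliquots as a reference. I'd start a fresh preparation now, snap freeze it in single-use aliquots in buffer with about 0.3 M sucrose, and split it between two storage locations.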